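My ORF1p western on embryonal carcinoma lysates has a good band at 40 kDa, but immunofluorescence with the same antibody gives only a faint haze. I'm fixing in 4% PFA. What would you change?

I'd change the permeabilisation and fixation first, since the epitope is probably inaccessible in cross-linked ORF1p particles. Fix in fresh 4% PFA for only 10 minutes at room temperature, quench with 100 mM glycine, and permeabilise with 0.5% Triton X-100 for 10 minutes. Alongside that, try methanol at −20 °C for 10 minutes instead of PFA. On a third, PFA-fixed coverslip, try retrieval in 10 mM citrate, pH 6, at 95 °C for 10 minutes, using coated glass so the cells stay on.

The next suspect is too little antibody, as immunofluorescence often needs about ten times the western concentration. Try 1:100, 1:250 and 1:500 overnight at 4 °C after blocking in 3% BSA, with a bright red or far-red secondary to reduce autofluorescence.

Include a no-primary control at the same exposure. If the haze persists there, it comes from the secondary or the fixation. Real staining should be mainly cytoplasmic, with puncta that are much clearer by confocal, and should fall with L1 knockdown. A brief arsenite treatment (0.5 mM for 45 minutes) makes a handy positive control because it concentrates ORF1p in stress granules.

If nothing helps, your antibody may recognise only denatured protein. For human cells, switch to the monoclonal 4H1, which is widely used for staining.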